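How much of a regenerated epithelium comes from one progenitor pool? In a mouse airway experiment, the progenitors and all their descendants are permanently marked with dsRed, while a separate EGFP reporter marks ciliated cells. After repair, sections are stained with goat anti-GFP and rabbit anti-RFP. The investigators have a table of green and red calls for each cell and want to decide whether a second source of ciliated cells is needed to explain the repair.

A hasty count could credit the marked pool with nearly all ciliated cells and miss a second source. Some rabbit anti-RFP antibodies bind EGFP as well, making ciliated cells red regardless of ancestry. Cells with dsRed alone still look red-only, so the images seem convincing.

Let p be the fraction of green cells that truly contain dsRed, and assume all of these are detected. The remaining 1 − p are falsely called red with probability c. Adding both routes gives the observed fraction:

f = p + (1 − p)c

Since f − c = p(1 − c), it follows that:

p = (f − c)/(1 − c)

The table supplies only f. Algebraically, f = 0.95 fits both p = 0.95 with c = 0 and p = 0.5 with c = 0.9.

Therefore, measure c in identically stained and imaged EGFP-only airways of comparable brightness. As c approaches one, the denominator vanishes, and you must restain with a validated antibody. The cross-reaction is documented only qualitatively, for one antibody in culture, so your own control must supply its size.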